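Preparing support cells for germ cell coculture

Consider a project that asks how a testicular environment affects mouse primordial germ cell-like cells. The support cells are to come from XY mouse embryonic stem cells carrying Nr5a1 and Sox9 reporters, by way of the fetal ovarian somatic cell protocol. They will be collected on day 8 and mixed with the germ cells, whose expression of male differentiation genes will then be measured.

The coculture can answer this question only if the support cells are testicular, and an XY karyotype does not ensure that. The unmodified protocol yields female-like cells, rich in Foxl2 and incompletely induced for Amh, so the germ cells would meet the wrong environment. Additional FGF9 leaves this essentially unchanged. It remains unsettled whether weak Sry expression or persistent WNT activation is responsible, but the WNT inhibitor IWR1 redirects the cells toward a male fate.

1. Aggregate epiblast-like cells on day 0 and use ovarian conditions until day 4. Supply 14 μM CHIR99021 during the first two days, when WNT activation is required for Nr5a1 induction.
2. Include KnockOut Serum Replacement at 10% or 15%. Only informal experience favors the lower amount.
3. On day 4, add 20 μM IWR1 together with BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. This is the step that changes the outcome, and other inhibitors cannot be presumed equivalent. Set aside vehicle-treated aggregates in the first run.
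4. On day 8, count cells high for both reporters, and assay Amh and Foxl2 in the Nr5a1-positive fraction. Success means more double-positive cells, increased Amh and reduced Foxl2 relative to vehicle. The count by itself may overstate the yield, since a related Pax8-positive lineage expresses both markers.
5. Isolate the PDGFRα-negative, Nr5a1-high, Sox9-high cells, because treated cultures still contain several cell types.

Such cells can rebuild the seminiferous epithelium of cultured, Sertoli-depleted neonatal testes and sustain germ cells to the haploid stage. That ability is confirmed in only one reporter line, and the cells have not yet produced testicular organoids, so their performance in coculture must be tested directly.

Where the male shift is absent, examine Nr5a1 induction and the IWR1 dose first. Where it is present, sort the cells and begin the coculture.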